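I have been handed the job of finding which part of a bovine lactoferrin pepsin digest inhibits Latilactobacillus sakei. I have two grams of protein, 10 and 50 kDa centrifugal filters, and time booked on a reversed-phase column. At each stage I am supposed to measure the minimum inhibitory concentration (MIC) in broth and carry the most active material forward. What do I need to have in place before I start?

Everything downstream depends on having activity to follow, so my biggest choice is how to stop the pepsin. Ordinarily I would give it 15 minutes at 80 °C. But for at least one strain of L. sakei, that yields a digest with about a twentieth of the potency obtained by raising the pH. After dividing such weak material into fractions, I might find nothing at all.

It is tempting to argue that lactoferricin tolerates heat. That tells me about one peptide, though, and I am assaying a mixture. Whether heat harms something or higher pH improves something is unsettled, and I do not need the answer to choose the stronger preparation.

First, I will dissolve 1 g of lactoferrin in 20 mL, set the pH to 3.0, add 30 mg of porcine pepsin, and hold it at 37 °C for 4 hours. The second gram is for an independent repeat.

Second, I will stir in 1 M NaOH a little at a time until the meter reads 8.0, where pepsin no longer works. I will note the volume, since I am adding salt and need an enzyme and salt blank to match.

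Third, I will measure the MIC of the whole digest before any filtration, next to that blank and intact lactoferrin. This shows whether my own strain responds. A digest that only equals the intact protein would be normal.

Fourth, I will filter, keep every fraction, and assay each against reserved whole digest. I should expect no detectable activity below 10 kDa, even though free lactoferricin belongs there, and the 10–50 kDa material to be around sixty times weaker than the whole. Some of that could be loss on the membranes, so I cannot take an inactive fraction as a verdict on the digest.

I will commit material to the column only once the whole digest, stopped at pH 8.0, inhibits and its blank does not.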